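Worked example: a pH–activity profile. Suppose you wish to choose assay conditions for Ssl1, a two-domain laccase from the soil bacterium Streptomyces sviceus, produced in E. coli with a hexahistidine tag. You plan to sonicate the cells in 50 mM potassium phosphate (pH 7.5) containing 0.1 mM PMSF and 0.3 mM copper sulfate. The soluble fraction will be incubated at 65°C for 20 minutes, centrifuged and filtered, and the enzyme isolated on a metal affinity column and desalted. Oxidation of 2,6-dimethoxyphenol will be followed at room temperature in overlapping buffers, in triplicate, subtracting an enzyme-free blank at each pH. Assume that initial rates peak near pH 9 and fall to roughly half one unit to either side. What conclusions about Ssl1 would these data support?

Your readout is the coloured dimer formed when dimethoxyphenol is oxidised, so the first question is what would produce it without Ssl1. The phenol autoxidises faster in alkali, and stray copper can help it along. Your blank at each pH removes the spontaneous rate, while the column and desalting should leave little free copper. Background oxidation would also tend to keep rising with pH, whereas your corrected rate halves by pH 10. It is an unlikely explanation for the peak.

Heating an enzyme from a soil mesophile to 65°C might seem risky, but two-domain Streptomyces laccases are compact, characteristically heat-tolerant trimers, which is why this step is useful for removing host proteins. Even if some enzyme were lost, every assay would draw on the same surviving preparation, lowering all rates by the same factor. To move the optimum, heating would have to create a substantial active population with different pH behaviour, and nothing here suggests that.

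The shape also makes chemical sense. Raising the pH makes the phenol easier to oxidise, while hydroxide increasingly inhibits oxygen reduction at the trinuclear copper centre. Your overlapping buffers would expose any step caused by changing the buffer itself.

You can conclude that your recombinant Ssl1 is active in alkaline solution, with an optimum near pH 9 for 2,6-dimethoxyphenol under these conditions and about half that activity at pH 8 and 10. A well-buffered assay at pH 9 and room temperature is a sound choice. The optimum applies to this substrate, and long-term stability at that pH is a separate measurement.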